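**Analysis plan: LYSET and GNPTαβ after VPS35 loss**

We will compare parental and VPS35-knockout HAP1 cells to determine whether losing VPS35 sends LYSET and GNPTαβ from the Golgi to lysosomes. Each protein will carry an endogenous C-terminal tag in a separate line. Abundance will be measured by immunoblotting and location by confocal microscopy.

The conventional first test would be staining after overnight bafilomycin A1. This works for GNPTαβ in LYSET-knockout HAP1 cells, but gives Golgi staining in their SKMEL30 counterparts. Although that exception is unquantified and confined to one line, it means location after treatment need not mark the normal degradation site. Our primary analyses will therefore omit bafilomycin.

We will examine long exposures of untreated lysates for knockout-enriched tagged fragments, treating them as probable digestion products of unknown location. Isolated lysosomes will be compared for intact, processed and fragmented protein.

Because digestion can conceal delivery, matched cultures will receive E64d, leupeptin and pepstatin A for 24 hours before isolation and imaging. Imaging will cover untreated, protease-inhibited and bafilomycin conditions, with Golgi and lysosomal markers, parental cells and target-knockout controls.

Each protein will be judged separately. Lysosomal staining with protease inhibitors will outweigh Golgi staining with bafilomycin. Without lysosomal staining, we will conclude delivery if VPS35-knockout lysosomes contain additional protein or fragments in either arm, and otherwise classify the route as unsettled.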